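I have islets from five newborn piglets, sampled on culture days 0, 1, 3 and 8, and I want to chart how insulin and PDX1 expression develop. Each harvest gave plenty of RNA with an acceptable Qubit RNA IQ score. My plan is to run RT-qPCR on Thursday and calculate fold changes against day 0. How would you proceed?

Test your baseline first. Presume days 0 and 1 are degraded, with RNA integrity numbers (RIN) near 2 to 3, probably from acinar RNase. Such RNA can pass IQ yet barely amplify, so better RNA later could mimic maturation. Put everything on a TapeStation before Thursday. Require comparable RIN across days, ideally at least 7, and drop anything under 5. If the early harvests fail, make day 3 your baseline. IQ's shortcoming is thinly documented, so compare it with RIN and reference-gene Ct across your best and worst samples.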